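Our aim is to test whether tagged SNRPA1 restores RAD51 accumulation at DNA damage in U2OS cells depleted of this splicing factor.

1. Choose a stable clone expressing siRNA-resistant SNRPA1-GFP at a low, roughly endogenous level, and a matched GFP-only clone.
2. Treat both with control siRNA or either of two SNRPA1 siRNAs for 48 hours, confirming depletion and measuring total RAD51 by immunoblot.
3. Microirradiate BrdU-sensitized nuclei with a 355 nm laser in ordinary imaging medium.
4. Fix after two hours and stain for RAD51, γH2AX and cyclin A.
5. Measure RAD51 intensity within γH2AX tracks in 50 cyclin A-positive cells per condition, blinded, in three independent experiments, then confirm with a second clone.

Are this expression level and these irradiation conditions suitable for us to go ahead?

A roughly endogenous level of SNRPA1-GFP is what I would want for this rescue. The protein works within the U2 snRNP, so any excess would probably remain unassembled. Dim GFP is no obstacle because the measurement comes from RAD51 staining. In a transient transfection I would worry that a few highly expressing cells were supplying all the rescue, but a stable clone largely removes that possibility, and the second clone covers clonal quirks.

The irradiation also fits the aim. BrdU sensitizes DNA to 355 nm light, producing breaks that can be resected, and two hours is a reasonable interval for RAD51 loading. The laser makes other lesions too, but the claim concerns accumulation at damage generally. I see no reason to change the medium, since any absorption will be shared across conditions.

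I hesitate longer over which cells get scored after 48 hours without a splicing factor. Some will arrest and some may detach. An excess of G1 cells could mimic a RAD51 defect, but scoring only cyclin A-positive nuclei deals with that. Those remaining may be the less depleted cells, although I would expect this to shrink the defect rather than invent a rescue. Could slowly cycling cells also take up less BrdU and so receive less damage? They could, but most cyclin A-positive cells should have replicated during a usual day of labeling, and measuring within γH2AX tracks excludes undamaged nuclei. A large difference in damage would also be visible in the γH2AX images already being collected.

That leaves the possibility that depletion lowers the supply of RAD51, through faulty splicing or a smaller cycling population. The planned immunoblot will show whether total protein falls. Such a fall would affect the explanation, but the stated aim is to test restoration, which does not require SNRPA1 to act directly at breaks. Two siRNAs and the GFP-only clone make that comparison interpretable.

I am fairly confident that both the expression level and the irradiation conditions are suitable, and I would go ahead as written.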